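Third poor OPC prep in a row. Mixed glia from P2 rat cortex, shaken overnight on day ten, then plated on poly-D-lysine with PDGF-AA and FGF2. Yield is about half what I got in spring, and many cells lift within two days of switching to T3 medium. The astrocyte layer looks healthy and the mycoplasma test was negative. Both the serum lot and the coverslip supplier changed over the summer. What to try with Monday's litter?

I suspect two problems, with the serum reducing yield and the new glass causing lifting. Coverslips can't affect how many cells come off the shake, so test both on Monday.

Pool the dissociated cortices and split the flasks between your current serum and the spring lot, or one that works for a neighbouring lab. Keep the seeding density and serum concentration identical. Before shaking, look for small, process-bearing cells on top of the astrocytes. Fewer in the new serum implicates the lot, even if the astrocytes look fine. If plenty remain afterwards, check the shaker is reaching about 200 rpm at 37°C.

Plate each harvest on the new coverslips as supplied, acid-washed ones and tissue culture plastic, all coated. For washing, use 1 M HCl overnight, rinse thoroughly and sterilise in ethanol. Coat with fresh poly-D-lysine at 50 to 100 µg/ml for at least an hour, then rinse three times with water.

Lifting only on glass points to the coverslips. If washing doesn't cure it, add laminin at 10 µg/ml or return to the old supplier. Lifting on plastic too suggests the cells are dying, so remake the differentiation medium with fresh T3 and supplements. After the switch, feed with gentle, warm half changes.

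Once a serum lot works, reserve a year's supply.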